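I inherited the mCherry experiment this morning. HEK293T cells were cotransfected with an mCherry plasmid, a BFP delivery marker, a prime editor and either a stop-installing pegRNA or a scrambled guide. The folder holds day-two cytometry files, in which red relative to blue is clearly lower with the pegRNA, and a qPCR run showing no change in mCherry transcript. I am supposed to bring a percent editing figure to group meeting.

Can I just quote the drop in red? That would probably be too high, since aiming a nickase at mCherry can dim it with nothing written. BFP only handles delivery, and the qPCR cannot reassure me because this dimming happens at normal transcript levels.

I'll rerun the plate, adding our pegRNA with H840A nickase that has no reverse transcriptase. Its loss relative to scrambled gives my background. The figure I present will come from deep sequencing day-two DNA, as precisely edited reads over all aligned reads. Until then, my slide says, "Protein is reduced; editing is unmeasured and probably lower."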